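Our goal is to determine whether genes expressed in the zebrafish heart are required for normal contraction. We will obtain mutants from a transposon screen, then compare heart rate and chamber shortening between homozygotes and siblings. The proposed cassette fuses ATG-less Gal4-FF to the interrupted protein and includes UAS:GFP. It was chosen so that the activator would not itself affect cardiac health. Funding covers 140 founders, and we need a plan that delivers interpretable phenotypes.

Replace Gal4-FF with Gal4-VP16 before producing founders, because every cardiac comparison depends on first recovering lines. An attenuated activator made as a fusion at endogenous levels probably stays below detection, and it could leave us with no mutants to measure. Enlarging the screen is not a dependable remedy. Gal4-VP16 can be toxic in excess, but overt defects have not been evident in fusion lines, even bright ones.

**Vector check.** Support for this choice is limited to one backbone. We will therefore deliver about 25 pg of each construct, both alone and with 25 pg of transposase mRNA, and image all groups identically at three days. Plasmid alone should give no signal. Transposase should produce fluorescent cells in almost all embryos and strong or widespread signal in 20–30%. Any visibly dim construct will be rejected.

**Line recovery.** We will rear the brightest 20–30%. At roughly 0.15 lines per screened founder, 140 founders should supply about 20 lines, only some of them cardiac. Early crosses will update this forecast. Founders will be mated directly to a red UAS tester. We will keep candidates showing both colors and discard green-only enhancer traps, which may account for 40% or more.

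**Allele validation.** Inverse PCR or 5′ RACE will identify each gene, and we will require an in-frame fusion that segregates with fluorescence. We will quantify normal transcript in homozygotes, where it can range from under 1% to about 30%. Fading lines will be recrossed to the tester before being abandoned, since reporter silencing can conceal active Gal4.

**Cardiac comparison.** We will incross carriers, measure contraction blind to genotype, and compare homozygous, heterozygous, and wild-type siblings. Heterozygotes will help reveal subtle effects of the fusion itself. A normal heartbeat with substantial residual transcript will not establish that a gene is dispensable. Our conclusions will also exclude proteins with signal peptides, which this trap is expected to miss.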